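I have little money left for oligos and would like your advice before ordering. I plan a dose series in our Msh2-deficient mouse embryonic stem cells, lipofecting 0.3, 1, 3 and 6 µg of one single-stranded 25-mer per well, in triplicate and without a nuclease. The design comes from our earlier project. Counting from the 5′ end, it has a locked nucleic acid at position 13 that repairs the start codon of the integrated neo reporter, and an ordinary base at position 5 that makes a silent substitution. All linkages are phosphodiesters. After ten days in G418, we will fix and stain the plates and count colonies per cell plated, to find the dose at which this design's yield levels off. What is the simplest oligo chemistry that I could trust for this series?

The obvious saving is to drop the locked nucleic acid. Its main job at a mismatch is to evade mismatch repair, and your Msh2-deficient cells already lack that response. Plain DNA should therefore give you colonies.

But would it give the same curve? A locked residue also changes duplex stability and may affect how the oligo is degraded or processed after annealing. Removing Msh2 does not remove those differences. A plain oligo could work perfectly well yet level off at another dose, and you want the plateau for this particular design. Checking equivalence would mean buying both.

Might you need more protection instead? Nucleases could trim the 5′ end and remove the substitution at position 5 while sparing position 13. That would matter if you were counting cells carrying both changes, but G418 selects only for the repaired start codon. A second locked residue would protect something you are not measuring. Phosphorothioate ends would add cost, could add toxicity and would also change the design.

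Quantity is no obstacle. You need (0.3 + 1 + 3 + 6) × 3 = 30.9 µg. At roughly 25 × 330 = 8,250 g/mol, that is 30.9/8,250 = 0.0037 µmol, which a small synthesis should cover.

Order the design as it stands, with one locked residue at position 13, ordinary DNA elsewhere and phosphodiester linkages, as a single desalted batch. I am fairly confident that this is sufficient, though less sure that the plateau falls below 6 µg.

My one precaution is to check survival at each dose by plating a small aliquot without G418. Higher lipofection doses may kill more cells, which could flatten colonies per cell plated even while editing among survivors is still rising.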